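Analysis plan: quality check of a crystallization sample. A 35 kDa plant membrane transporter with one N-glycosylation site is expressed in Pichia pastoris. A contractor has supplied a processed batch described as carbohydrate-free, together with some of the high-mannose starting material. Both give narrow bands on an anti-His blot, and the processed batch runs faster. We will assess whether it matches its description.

Faster migration alone cannot establish complete removal. We will digest starting material fully with Endo H and, separately, PNGase F, then load those products and the batch in consecutive lanes. Endo H leaves one GlcNAc, which can visibly raise a band of this size despite adding just 0.2 kDa. Support for that resolution is limited, so the reference pair must separate reproducibly on our gel. Only then will a match to the PNGase F product support complete N-glycan removal. Otherwise, we will record one sugar versus none as unresolved and request mass spectrometry.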